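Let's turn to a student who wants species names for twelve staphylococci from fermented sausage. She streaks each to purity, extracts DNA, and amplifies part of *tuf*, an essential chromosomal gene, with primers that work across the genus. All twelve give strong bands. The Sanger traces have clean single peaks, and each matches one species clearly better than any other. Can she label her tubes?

She can. You would hesitate if she were asking whether an isolate had an optional gene. In a noncarrier, a trace of outside DNA is the only target available, so it can yield a band and a perfect read even after restreaking. That claim needs copies per genome or a genome sequence. But every one of her cells contains *tuf*. The isolate's own copies vastly outnumber any strays, so the read comes from the isolate. She assigns the species from her matches in the ordinary way.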